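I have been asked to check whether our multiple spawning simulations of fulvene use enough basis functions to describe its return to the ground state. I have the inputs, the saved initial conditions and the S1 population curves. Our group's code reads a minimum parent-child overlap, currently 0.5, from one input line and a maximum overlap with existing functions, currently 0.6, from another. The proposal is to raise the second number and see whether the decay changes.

Could raising that limit cost me spawns? It could in standard FMS90, where a single number, omax, does two jobs. A child must overlap its parent by more than omax at the spawning point, then overlap existing functions by less than omax after back-propagation. Near 0.9 the first test discards useful children, and near 0.1 the second does. Either can slow the decay artificially, which is why one stays around 0.4–0.6 there.

Our code reads the two limits independently, though. Raising the maximum leaves the parent-child requirement at 0.5, so it only relaxes the redundancy test. The conflict cannot arise, and I have no reason to impose the FMS90 range on this scan.

I will go ahead as proposed, trying 0.7 and 0.8 with the saved initial conditions and everything else fixed. I will compare basis sizes and S1 populations, watching as usual for near-linear dependence. If the curves stop moving, I can report that the decay is stable with respect to this limit.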